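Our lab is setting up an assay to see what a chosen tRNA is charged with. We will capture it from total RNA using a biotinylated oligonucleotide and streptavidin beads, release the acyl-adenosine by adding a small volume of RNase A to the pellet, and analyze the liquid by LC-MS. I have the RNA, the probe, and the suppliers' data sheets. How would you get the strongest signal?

Match the beads to the probe, using milligrams of beads = 1.25 × probe (pmol) ÷ rated oligonucleotide capacity (pmol/mg). Resist adding extra as insurance. Capture barely improves, while recovery from a small on-bead digest can suffer enough that twice the beads yields under half the signal. When you need larger peaks, put in more total RNA.

Because this advice rests on sparse evidence, bracket the calculated mass twofold each way with triplicate portions of one preparation. Use the smallest mass that approaches the best signal for every later sample.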